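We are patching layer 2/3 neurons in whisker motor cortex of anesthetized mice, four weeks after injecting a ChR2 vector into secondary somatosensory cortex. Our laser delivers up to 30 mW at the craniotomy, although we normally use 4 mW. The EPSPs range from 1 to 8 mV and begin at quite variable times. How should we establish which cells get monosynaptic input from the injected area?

Raise the power to about 20 mW over a spot 400 µm wide, because dim light can delay direct responses. With illumination that strong, monosynaptic EPSPs in vivo withstand tetrodotoxin (TTX) by itself. Adding 4-aminopyridine, as one would in slices, brings in a convulsant you should not need.

1. Collect baseline amplitudes and onsets using 2 ms pulses, singly and in short trains.
2. Cover the surface with 1 mM TTX. A micromolar slice dose could leave deep relay neurons active.
3. Once current steps fail to produce spikes, repeat the stimuli. A remaining EPSP marks a connected cell. A lost EPSP means no detectable direct input, though weak connections could be missed.
4. In several cells, verify that topical 20 mM NBQX and 30 mM AP5 eliminate what remains. Exclude local ChR2-positive cell bodies histologically.
5. After about 15 cells, find the baseline latency that best divides the two classes. Expect around 5 ms.

Unless the classes overlap substantially, you can then sort new cells without drugs at these light settings.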